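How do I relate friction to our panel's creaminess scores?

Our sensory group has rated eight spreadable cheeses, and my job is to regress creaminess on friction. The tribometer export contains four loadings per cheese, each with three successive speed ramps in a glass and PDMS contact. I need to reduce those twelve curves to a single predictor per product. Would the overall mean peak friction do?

Curves like yours come from rubbing one portion of cheese three times, so only ramp one starts with intact product. Sliding seems to merge fat droplets into a surface film that makes subsequent ramps more slippery. Because some recipes change more than others, an overall mean mixes lubrication with breakdown and can distort your slope.

Build the predictor from first ramps, averaging the four loadings at each speed. Choose a speed before fitting, preferably within the 2–200 mm/s proposed for eating, since a large gap at the low-speed peak may not be perceptible. Look for local dips in the individual traces, as material beyond a dip may already be altered.

Keep separate means for ramps two and three. Describe shear stability by each loading's fractional loss of peak friction between ramps one and three, (μ₁ − μ₃)/μ₁.

First ramps have not been shown to predict mouthfeel better, although they represent the original product best. Make them your primary analysis, then refit with ramp three as a labelled exploratory check.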